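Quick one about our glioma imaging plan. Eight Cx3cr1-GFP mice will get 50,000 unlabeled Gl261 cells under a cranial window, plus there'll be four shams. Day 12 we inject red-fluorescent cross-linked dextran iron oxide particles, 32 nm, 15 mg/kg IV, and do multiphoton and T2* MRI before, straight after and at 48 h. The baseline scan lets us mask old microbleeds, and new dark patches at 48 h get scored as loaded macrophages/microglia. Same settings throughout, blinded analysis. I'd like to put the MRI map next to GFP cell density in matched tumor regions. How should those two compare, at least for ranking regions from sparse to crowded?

They should agree reasonably well, with GFP-crowded regions showing more new T2* darkening at 48 h, so ranking should work. Could glioma cells or T cells take up enough particles to scramble the order? That's unlikely, because macrophages and microglia are abundant in Gl261 tumors and take up far more dextran-coated iron oxide per cell. Your red channel will also show directly how much label sits in GFP-positive cells. By 48 h, most circulating particles will have cleared, and the baseline scan removes old bleeds. I'd use a rank correlation within each mouse, expecting some scatter and a flattening in the most crowded regions, where the signal bottoms out.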